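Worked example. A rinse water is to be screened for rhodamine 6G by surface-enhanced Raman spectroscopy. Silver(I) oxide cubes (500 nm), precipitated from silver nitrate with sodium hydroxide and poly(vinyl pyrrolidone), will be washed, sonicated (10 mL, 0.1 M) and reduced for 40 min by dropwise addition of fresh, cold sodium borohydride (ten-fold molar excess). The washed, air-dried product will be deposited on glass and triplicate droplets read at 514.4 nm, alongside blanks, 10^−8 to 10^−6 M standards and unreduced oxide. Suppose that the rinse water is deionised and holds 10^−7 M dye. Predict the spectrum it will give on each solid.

I'll begin with what the reduction makes. Borohydride readily converts silver(I) oxide to metal, and the accompanying shrinkage should leave rough, porous particles with many narrow gaps. These support strong local fields at 514.4 nm, where rhodamine 6G is also close to its absorption maximum, adding resonance enhancement.

Could leftover oxide damp the plasmon? It would have to persist as a substantial fraction or coat most of the active gaps. The suspension holds about 1 mmol of oxide, needing 2 mmol of electrons, while 10 mmol of borohydride can supply up to 80 mmol. That allows for considerable hydrolysis, and shrinkage opens routes into the cubes during the 40 minutes. A buried remnant or thin film formed in air might lower the intensity, but is unlikely to remove the signal.

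I also wonder whether residual poly(vinyl pyrrolidone) could block adsorption. Washing and reduction should leave ample accessible silver, and deionised water brings few competing solutes. At 10^−7 M, the resonant dye should be comfortably detectable even with partial coverage, and the standards share the same surface.

Finally, green light can photoreduce silver oxide and create enhancing specks in the control. This could give weak dye bands under prolonged or intense illumination, but should not rival the reduced material with low power and short exposures.

On the reduced silver, I expect a clear rhodamine 6G spectrum, with bands near 612, 773, 1183, 1311, 1363, 1510, 1575 and 1650 cm^−1 and much of the fluorescence quenched. Its intensity should be close to that of the 10^−7 M standard, between the other two, and the blanks should lack this pattern. On the unreduced oxide, I expect little or no recognisable dye Raman signal, only a broad background with some fluorescence and possibly low-wavenumber oxide features.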